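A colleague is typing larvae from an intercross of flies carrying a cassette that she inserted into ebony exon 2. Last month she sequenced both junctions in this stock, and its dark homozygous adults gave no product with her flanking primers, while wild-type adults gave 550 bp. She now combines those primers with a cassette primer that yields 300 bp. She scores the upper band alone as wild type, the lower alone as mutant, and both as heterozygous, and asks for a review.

Her insertion was sequenced in the very stock she is crossing, and its homozygotes lack the wild-type band. Three-primer scoring goes wrong when an annotated insertion is taken on trust and mutants retain that band. This can happen at exon 2 of e^1, although labs' results are mixed and each stock needs checking. There, e^11 and its roughly 500 bp deletion offer a dependable substitute.

She has already done the relevant check, so there is no reason to change alleles. Her scoring is appropriate, and she should continue, running the three known genotypes alongside each batch.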